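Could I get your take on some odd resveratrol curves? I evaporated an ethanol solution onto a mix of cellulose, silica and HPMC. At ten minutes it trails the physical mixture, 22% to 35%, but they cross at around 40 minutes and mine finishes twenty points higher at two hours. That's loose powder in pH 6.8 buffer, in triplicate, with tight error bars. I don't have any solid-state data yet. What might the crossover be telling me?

The crossover most likely means your powder disperses more slowly but delivers a more soluble form of resveratrol once it hydrates. I'd consider three explanations, which can overlap.

1. HPMC is forming a gel barrier. Solvent processing can bind the particles into agglomerates that gel on wetting, while the physical mixture has exposed crystals that start dissolving at once. Grind gently and compare matched sieve cuts. If the lag shrinks, use finer powder, less or lower viscosity HPMC, or about 5% crospovidone.

2. The drug is partly amorphous or more finely crystalline, which would explain the later advantage. Compare your two-hour concentration with crystalline solubility in the same buffer and excipients. Exceeding it indicates supersaturation, which HPMC can sustain. Staying below it could simply reflect better surface area or wetting. Powder diffraction on both samples is the best follow-up.

3. Some drug sits deep in the silica or cellulose pores and diffuses out slowly. Suspect this if grinding barely helps, and try adding those powders after drying. Drying with microcrystalline cellulose can slow or speed release, so its presence alone doesn't explain the lag. To check, move only the cellulose to after drying, keep the composition and sieve cut the same, and compare with both existing powders.

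I'd do the grinding test first and extend the run to four hours to see whether the curves converge or yours falls back through precipitation. For the next batch, try a 3 to 6 mPa·s HPMC, with povidone as the fallback if it still gels.

Protect the samples from light and use HPLC if you can, because resveratrol readily isomerises, which distorts UV readings.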